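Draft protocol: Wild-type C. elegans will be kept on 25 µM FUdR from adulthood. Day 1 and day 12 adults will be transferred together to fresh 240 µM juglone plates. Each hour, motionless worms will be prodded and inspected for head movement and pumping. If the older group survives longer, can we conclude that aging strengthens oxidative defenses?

Comments: Sluggish old worms could be mistaken for dead, but prodding and inspection cover that.

The difficulty is inferring a trajectory from two points. Joining them always gives a straight line, and a low start can make a mostly downward course look upward.

Day 1 can be that low start. Juglone resistance can peak near day 3, so your day 12 winners may already be deteriorating. Nor does survival isolate defenses: early gains can be real, but differing juglone uptake remains an untested alternative.

That conclusion needs more than a day 1 baseline. Since laboratories report different early trends, establish yours:

1. Stagger cohorts to test days 1, 3, 5, 8 and 12 together.
2. Use at least three biological replicates of twenty worms per age.
3. Measure decline from the age that survives best.
4. Run 2–4 mM paraquat and 37°C heat alongside.
5. Repeat any surprising ranking, and treat a reversal found only on juglone as specific to that assay.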